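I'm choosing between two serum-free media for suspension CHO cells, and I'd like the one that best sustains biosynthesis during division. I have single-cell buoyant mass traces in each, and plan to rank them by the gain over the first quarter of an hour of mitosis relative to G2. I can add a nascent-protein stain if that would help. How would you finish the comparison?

A quick ranking could reward the medium in which cells take up more solute as they swell in mitosis, even if they synthesise nothing extra. Brighter protein staining would not settle it, since swelling and increased translation can coincide.

Split each medium into vehicle and EIPA arms. Try 10 µM, beginning one to four hours before mitosis and continuing throughout. In each medium, check by volume or density that swelling is suppressed, and check that G2 growth is normal. Divide each cell's early mitotic slope by its slope over the preceding 30 minutes of G2, after normalising each to its window's mean mass.

Use your stain on all four arms, with ten-minute O-propargyl-puromycin pulses and prophase signal expressed relative to G2. If EIPA leaves translation alone in both media, rank them on the inhibited ratios. If it lowers translation, this experiment cannot give you a biosynthesis ranking.

The supporting evidence is sparse and comes from mouse cells, so yours may show no difference between arms. Secreted protein also remains uncounted.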